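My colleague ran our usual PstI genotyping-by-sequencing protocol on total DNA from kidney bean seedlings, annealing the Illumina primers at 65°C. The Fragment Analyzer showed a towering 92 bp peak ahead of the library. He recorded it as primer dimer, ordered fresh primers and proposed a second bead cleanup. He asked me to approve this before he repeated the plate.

That entry would probably blame the wrong source. In this material, such a peak most likely depends on mitochondrial DNA, which the primers seem to bind partially. Fresh primers would do likewise, and beads act only after the product has competed with the library. He should deplete organelle DNA with a 0.5% Triton X-100 buffer, extract the pelleted nuclei and use two-step PCR, with primers long enough to anneal at 72°C. Size alone proves neither explanation, so he should also compare total, mitochondrial, nuclear, chloroplast and lambda templates with water.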